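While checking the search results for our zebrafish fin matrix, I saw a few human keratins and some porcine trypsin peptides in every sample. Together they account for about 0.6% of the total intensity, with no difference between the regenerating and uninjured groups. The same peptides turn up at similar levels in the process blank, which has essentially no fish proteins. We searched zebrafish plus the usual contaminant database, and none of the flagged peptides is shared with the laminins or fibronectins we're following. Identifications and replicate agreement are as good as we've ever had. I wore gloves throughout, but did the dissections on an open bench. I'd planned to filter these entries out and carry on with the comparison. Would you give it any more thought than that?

No, filter them out and carry on. Human keratins and porcine trypsin at 0.6% of total intensity are ordinary background. The matching levels in the process blank point to reagents and routine handling, and the trypsin peptides are just the enzyme digesting itself. With no group difference and no peptides shared with your targets, there's no reason to repeat anything or change how you dissect.

When you filter, a few small habits keep things tidy:

- Remove the contaminants before normalizing or calculating percentages, along with the decoy hits, although at this level the numbers will barely move.
- Filter on the contaminant flag or accession instead of the word "keratin", because fin has its own keratins and you may want to keep track of them as a measure of epidermal carryover.
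- Keep the contaminant database in future searches, so those spectra have a correct match and aren't assigned to fish proteins.

Save the unfiltered table and the blank, which give you a useful baseline for later batches. I'd only revisit this if the contaminant share rose sharply, began to differ between groups, or coincided with a drop in identifications. For the methods, it's enough to say that common contaminants were included in the search and removed before quantification.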